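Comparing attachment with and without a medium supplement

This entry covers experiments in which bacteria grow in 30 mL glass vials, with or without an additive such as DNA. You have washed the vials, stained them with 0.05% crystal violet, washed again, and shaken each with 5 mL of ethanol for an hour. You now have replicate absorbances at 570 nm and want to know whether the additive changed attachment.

1. Drain and keep the vials, noting their color against white paper. An additive can make biofilm hold dye more tightly, so matching ethanol readings can hide unequal staining. Close replicates say nothing about dye left on the wall.
2. Add 5 mL of 10% (v/v) acetic acid to every vial, covering the ring. Include controls and clean-looking vials, since you need each group's remainder.
3. Elute for one hour and read at 570 nm against acetic acid. If color persists, repeat for all groups until readings approach the blank.
4. Process uninoculated vials with and without additive as blanks, because the additive may bind dye.
5. Prepare standards in both solvents, because solvent affects absorbance. For each fraction, dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.
6. Report both fractions and their sum. Ethanol alone suffices if its share is nearly complete or equal across groups.
7. Call staining unchanged only if the confidence interval for the difference in totals excludes meaningful effects. Confirm cell numbers independently, since matrix also stains.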